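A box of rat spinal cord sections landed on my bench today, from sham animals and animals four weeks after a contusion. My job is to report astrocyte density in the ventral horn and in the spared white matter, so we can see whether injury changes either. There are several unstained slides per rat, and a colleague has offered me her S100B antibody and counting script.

The routine would be to stain for S100B and let the script find the filled cell bodies, but any astrocyte without the protein would silently drop out. In mouse corpus callosum, S100B can miss a third or more of GFAP-positive cells laterally while catching almost all at the demyelinating midline. That evidence is limited and gives me no figure for rat cord, so I need my own.

I will put S100B, GFAP, SOX10 and DAPI on spare sham and injured slides. After setting aside SOX10-positive oligodendroglia, I will count the cells with either astrocyte marker and ask what fraction each marker finds alone. I need those fractions four times, for gray and white matter in each group. They will be optimistic, since cells lacking both proteins stay invisible.

For each region, I will take the marker that scores high and about equally in sham and injured rats. Only then does the script matter. If neither qualifies, I will test ALDH1L1. Any injury effect will need a second marker behind it before I call it a change in cell number.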